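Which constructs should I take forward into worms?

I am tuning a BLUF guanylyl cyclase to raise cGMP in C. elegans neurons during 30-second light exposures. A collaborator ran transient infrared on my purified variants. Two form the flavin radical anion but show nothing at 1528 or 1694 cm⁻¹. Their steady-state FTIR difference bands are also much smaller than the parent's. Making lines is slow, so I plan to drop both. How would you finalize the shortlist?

A transient spectrum comes from molecules responding to one pulse, so its light-state band reflects the yield per excitation. Your worms will get 30 seconds of light, giving each molecule repeated chances to switch. In a two-state model, the steady lit fraction is f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lit lifetime τ. If τ is seconds, an invisible yield can produce considerable occupancy.

The FTIR feels like confirmation, but it has its own blind spot. It is a subtraction, so molecules that adopt a lit-like shape in darkness disappear from it. A variant can look poor by both techniques and still approach the parent's catalytic efficiency.

Keep both candidates until you have done the following.

1. Take visible spectra in the dark and with the light held on. Even a third of the parent's flavin red shift is encouraging, although it does not prove catalysis.
2. Measure turnover for every construct under steady illumination. This matters most. Link pyrophosphate release to NADH consumption and read at 340 nm.
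3. Set the unnormalized dark rates beside the parent's. An increase points to a pseudo-lit population, which would reduce both FTIR contrast and fold activation.
4. Titrate GTP and fit v = kcat[E][S]/(KM + [S]). List kcat, KM and kcat/KM, since a lower KM can mask slower turnover in the ratio.
5. Repeat with reactions that you illuminate and quench before adding the coupling reagents, and check that the rates agree.

Shortlist on those rates. Until then, record that no light state was detected, backbone changes were small, and activity in sustained light is unknown.

Support for this warning is thin. It is unclear how often these spectra mislead or how much each proposed cause contributes, so your two variants may yet prove inactive.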